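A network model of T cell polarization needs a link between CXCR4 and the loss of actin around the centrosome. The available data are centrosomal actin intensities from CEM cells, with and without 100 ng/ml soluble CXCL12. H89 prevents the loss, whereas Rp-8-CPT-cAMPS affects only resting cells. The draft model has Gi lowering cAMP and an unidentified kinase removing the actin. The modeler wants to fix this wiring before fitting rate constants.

Repeat the measurement at about 25 ng/ml CXCL12, with the same Rp concentration, before fixing any wiring. The reason follows from how inhibition arises.

Treat PKA as having one site, and let c = [cAMP]/Ka and r = [Rp]/Ki, where Ka gives half-maximal activation and Ki is the inhibition constant. The active fraction is roughly c/(1 + c + r). Halving it requires r = 1 + c, so IC50 = Ki × (1 + [cAMP]/Ka). More cAMP therefore demands more Rp, while ATP-competitive H89 is spared.

Despite Gi, CXCL12 rapidly increases cAMP in CEM cells, partly through calcium. A fourfold weaker stimulus can thus bring Rp back within range, without any unidentified kinase.

Confirm that vehicle cells still lose actin, and subtract each treatment's resting value. Include PKA if Rp now reduces the loss, PKA activation comes first, and the anchoring disruptor Ht31 agrees.

This derivation is simplified, and direct evidence for competition is lacking. Check with biosensors that cAMP rises and PKA escapes inhibition at 100 ng/ml.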